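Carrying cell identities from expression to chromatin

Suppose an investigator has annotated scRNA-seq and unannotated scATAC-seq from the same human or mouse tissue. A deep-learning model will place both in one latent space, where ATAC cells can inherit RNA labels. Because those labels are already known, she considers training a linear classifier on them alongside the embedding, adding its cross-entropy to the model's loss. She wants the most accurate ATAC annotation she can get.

Anyone judging by tidy RNA clusters and confident predictions could report an improvement that does not exist. Most methods show no clear gain on shared ATAC types, GLUE loses accuracy, and about half become more confident on ATAC-only types, for which no available label is correct. The exception, scDML, gains substantially and should be supervised.

Elsewhere, integrate without labels and fit a k-nearest-neighbor classifier, with k = 30, to the embedded RNA cells. To evaluate supervision, hold that readout constant, run zero and a few nonzero weights over several seeds, and measure balanced accuracy on held-out annotated ATAC cells, preferably from other donors.

Why should correct labels fail to help? The cause is not known. The loss may organize the space around RNA distinctions that ATAC cells do not follow, or it may simply be badly weighted against the model's own objective. The comparison guides the choice either way. Adopt a weight only if it beats zero by more than seed variation and passes a check for ATAC-only overconfidence. Otherwise, remain unsupervised.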